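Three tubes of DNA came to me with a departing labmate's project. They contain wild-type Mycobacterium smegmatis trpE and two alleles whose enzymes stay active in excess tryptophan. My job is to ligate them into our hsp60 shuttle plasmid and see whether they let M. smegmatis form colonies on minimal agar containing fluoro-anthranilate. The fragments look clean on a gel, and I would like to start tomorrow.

My habit is to pass everything through DH5α, yet here that might deliver only the wild type. The promoter runs in E. coli, where uninhibited TrpE is probably toxic, and I cannot rely on rich plates or the absent partner subunit. I will instead desalt the mutant ligations, electroporate them straight into M. smegmatis and plate everything. Verification stays there too, through junction PCR and sequencing of amplicons spanning promoter and gene. The evidence is thin, so a small parallel DH5α transformation of all three ligations will be my check.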